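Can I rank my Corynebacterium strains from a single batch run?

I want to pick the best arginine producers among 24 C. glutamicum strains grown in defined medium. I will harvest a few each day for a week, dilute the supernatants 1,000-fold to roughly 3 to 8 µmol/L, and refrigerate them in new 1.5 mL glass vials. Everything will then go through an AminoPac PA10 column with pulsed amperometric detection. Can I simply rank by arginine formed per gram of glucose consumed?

Yes, once you move the samples, standards and blanks to polypropylene vials. Unwashed glass contributes apparent arginine, around 0.6 µmol/L at filling and 2.4 µmol/L after seven days in the fridge. Your first harvests could gain nearly 2 mmol/L over your last after correcting for dilution, enough to reorder close strains. Randomising injections won't fix differences in storage time.

How far this extends beyond one supplier's glass is uncertain. To find out about yours, run pure water from both kinds of vial, immediately and after a week, with a low arginine standard. If nothing appears at arginine's position, that glass is fine.

Why would a vial make the reading go up? The unwashed surface supplies something that the detector responds to. Arginine is barely retained on this column, so the two emerge together and are integrated as one peak. Whether that material is manufacturing residue or comes from the glass itself hasn't been settled.

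You don't need that answer to proceed. Collect in polypropylene from the first harvest and rank those results.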